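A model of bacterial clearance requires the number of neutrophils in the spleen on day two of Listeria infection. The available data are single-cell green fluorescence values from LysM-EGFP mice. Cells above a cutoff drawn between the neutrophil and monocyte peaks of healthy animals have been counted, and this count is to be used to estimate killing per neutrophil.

Among T cells, let N be neutrophils and the rest monocytes. If fractions a and b of these exceed the cutoff, the bright count is B = aN + b(T − N). Therefore N = (B − bT)/(a − b).

At rest, a approaches one and b zero, so B approximates N. In established splenic listeriosis, expect largely overlapping histograms, so a approaches b and brightness cannot determine N. Evidence is limited, so measure both fractions in matched infected spleens gated by CD11b, Ly6G and Ly6C. If they are similar, count neutrophils by those markers.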